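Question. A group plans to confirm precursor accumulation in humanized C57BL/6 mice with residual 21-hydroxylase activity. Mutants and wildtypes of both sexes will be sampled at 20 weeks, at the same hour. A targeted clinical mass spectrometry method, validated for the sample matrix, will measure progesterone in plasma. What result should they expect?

Model answer. Borrowing a human assay can mislead when its target depends on how a species disposes of a precursor. In mouse urine, the marker for both sexes is tetrahydroprogesterone with three additional hydroxyls, more than human pathways predict, while tetrahydrocorticosterone is detectable, and hence useful, only in females.

These animals will perform that metabolism too. However, the question concerns the circulating precursor, which is being measured directly. Whatever form it later takes in urine cannot change the identity of the plasma analyte.

Because adult mouse adrenals lack CYP17A1, progesterone is what collects behind the block. The group should proceed as planned and expect mutant concentrations roughly 20 to 30 times those of wildtypes.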